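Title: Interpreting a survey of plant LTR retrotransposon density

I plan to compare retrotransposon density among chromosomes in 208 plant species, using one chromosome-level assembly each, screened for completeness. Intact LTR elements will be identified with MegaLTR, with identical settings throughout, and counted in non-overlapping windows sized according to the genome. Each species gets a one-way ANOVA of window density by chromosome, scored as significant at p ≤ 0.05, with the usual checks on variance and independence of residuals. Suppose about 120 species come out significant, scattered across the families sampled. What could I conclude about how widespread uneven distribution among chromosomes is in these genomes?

My first thought is that 208 tests will yield some chance positives. Even if every genome were uniform, though, I would expect only about ten. With 120 significant, the truly uniform species probably number no more than about 90, contributing roughly five false calls. That barely moves the proportion.

Next I follow an element from insertion to count. It may stay intact, recombine into a solo LTR, decay or be interrupted by another insertion, and generally only the first is counted. It must also be assembled and placed on a chromosome. Losses there could create differences if concentrated on particular chromosomes, but in screened assemblies I doubt they would explain so many positives across families. Finally it lands in a window, where local clustering could inflate significance, which the independence checks address.

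I would conclude that differences among chromosomes in intact LTR retrotransposon density are common and taxonomically widespread, detectable in about 58% of these species, or roughly 55% allowing for chance. The remainder are not shown to be uniform, since power varies. I would report the size of the differences too, and keep the claim to intact, mostly young elements, whose density reflects both insertion and removal.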